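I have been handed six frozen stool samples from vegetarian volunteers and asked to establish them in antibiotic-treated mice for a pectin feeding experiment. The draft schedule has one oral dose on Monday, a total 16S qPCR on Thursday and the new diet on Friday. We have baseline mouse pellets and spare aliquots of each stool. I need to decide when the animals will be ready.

What would Thursday's qPCR tell me? Only that bacteria are back, which can happen within days with no transfer at all. I need to know whose they are.

Friday also looks early. Depleted Jackson mice caged with Taconic donors look donor-like in about a day, whereas gavage takes about a week. Frozen human stool leaves me with gavage, so I will dose on two consecutive days, wait at least a week and sequence.

For markers, I will compare the stools with untreated mouse pellets, adding each variant's log2 donor-to-recipient abundance ratio to its log2 prevalence ratio. Above 4 means donor and below −4 means native, with adjusted abundance P below 0.05. I want donor marker counts approaching those of the inoculum, with few native markers left.

Waiting guarantees nothing, though. Even between mouse colonies, gavage can take in one direction and fail in the other, and co-housing is no proven remedy. Mouse-to-mouse timings may not fit human material either. I will first run a four-week pilot alongside untreated and antibiotics-only mice.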